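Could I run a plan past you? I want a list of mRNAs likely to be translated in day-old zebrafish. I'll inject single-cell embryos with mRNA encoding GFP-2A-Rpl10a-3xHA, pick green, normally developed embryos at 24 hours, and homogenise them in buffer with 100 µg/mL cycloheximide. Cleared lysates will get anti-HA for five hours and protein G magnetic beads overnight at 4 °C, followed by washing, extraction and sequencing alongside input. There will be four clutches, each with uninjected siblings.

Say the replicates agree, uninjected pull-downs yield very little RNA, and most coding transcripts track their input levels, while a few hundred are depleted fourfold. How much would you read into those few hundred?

Following the tag first, I know green embryos show expression, but not incorporation into ribosomes. Could HA prevent assembly? Rpl10a tolerates much larger tags, and free protein would hardly recover most coding transcripts in proportion to input, well above uninjected background. Serious failure looks unlikely.

The tag enters newly made ribosomes, though, while maternal ones remain untagged. Tissues that received less injected mRNA or made fewer new ribosomes will be underrepresented. Since one tagged ribosome can capture a whole polysome, modest differences are buffered, but a poorly labelled tissue could lose its specific transcripts fourfold.

Then I follow the RNA. Losses during clearing cancel if input is the cleared lysate. Cycloheximide limits runoff, but overnight nicking could separate ribosomes from transcript ends. Broad agreement with input argues against extensive damage, and length or coverage bias would reveal it.

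I would trust the main list as ribosome-associated and probably translated, and read the few hundred as candidates for low ribosome loading, without calling them untranslated or fourfold repressed. I would first remove noncoding RNAs and the 13 mitochondrially encoded messages, which use other ribosomes, then check for clustering by tissue or length. Any that matter can be tested on polysome gradients from uninjected embryos.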